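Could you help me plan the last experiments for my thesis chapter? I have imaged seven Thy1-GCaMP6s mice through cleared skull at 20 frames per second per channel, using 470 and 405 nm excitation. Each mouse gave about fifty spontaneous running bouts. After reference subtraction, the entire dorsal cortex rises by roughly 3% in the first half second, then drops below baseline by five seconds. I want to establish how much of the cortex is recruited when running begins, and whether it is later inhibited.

Your priority is a matched GFP cohort. Through cleared skull, mice with no calcium indicator can show both your fast rise and your slow fall. Blood absorbs excitation and emission light, and the resulting signals can reach a few percent. Your subtraction may not remove them, because 405 nm light is absorbed differently and penetrates differently.

1. Decide on the preparation. Replace the dorsal skull with glass if you can, which should largely remove the fast artifact while leaving the slow decline. Your existing data will still need cleared-skull controls.

2. Image GFP-only mice with the same surgery, expression pattern, optics and wheel as each indicator group. Repeat any drug treatment in them.

3. Process everyone identically, including the subtraction. Compute ΔF/F = (F − F0)/F0, where F0 is fluorescence before the bout. Align to onset and compare regions at similar running speeds.

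4. Examine corrected GFP traces in the first half second and around five seconds. Whatever remains estimates your artifact. If you tune the correction on GFP data, test it on mice held out from the tuning.

5. Estimate GCaMP minus GFP for each region and window. Obtain intervals by resampling mice, then onsets within mice. Brightness and background differ between lines, so the estimate is approximate. Count a region as recruited only if it clearly exceeds the control.

6. Prefer comparisons between cell types or conditions with matched movement, which should share much of the artifact. Confirm the key findings, especially inhibition, with two-photon imaging of somata or electrophysiology.

Running does activate cortex broadly, so part of your rise is probably real. The evidence against the correction comes from a single laboratory, and you can keep yours if it flattens matched GFP traces. If you must submit first, describe the fluorescence changes and state that their neural contribution is undetermined because hemodynamic signals may survive correction.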